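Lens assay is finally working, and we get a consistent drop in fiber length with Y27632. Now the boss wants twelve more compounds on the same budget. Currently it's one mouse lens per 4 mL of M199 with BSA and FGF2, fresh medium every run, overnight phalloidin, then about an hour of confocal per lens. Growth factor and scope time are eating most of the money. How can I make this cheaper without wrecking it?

Check your FGF2 concentration first. Intact young adult mouse lenses need only about 1 ng/mL for a 24 hour culture, so if you borrowed the explant dose of 100 ng/mL, you could save 99%. Even 5 to 25 ng/mL suppresses basal protrusions and packs the tips more tightly, which could mask a drug's effect. Batches vary, so check vehicle lenses at 1 ng/mL against freshly fixed ones.

Next, try 1 mL per lens in a 24-well plate, which saves 75% of the medium and compound. Fill spare wells with PBS to limit evaporation, and drop back to 2 mL if the medium yellows or lenses haze. Keep making medium fresh, but freeze FGF2 in single-use aliquots with carrier BSA.

On the confocal, collect only what the length measurement needs. Try a 20x objective, less averaging and a short stack at a fixed landmark, aiming for 10 to 15 minutes per lens. You can test this free by thinning your existing stacks and remeasuring. Mount lenses in agarose wells before your booking starts, and keep the overnight phalloidin, since it costs little.

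Before screening, confirm that the cheaper version reproduces your Y27632 effect with similar scatter, using about four lens pairs. Then test each compound at one well-supported dose on three or four lenses from different mice, running several compounds against shared vehicle and Y27632 controls. Customary doses can injure lenses, so retest lower if fibers look misshapen. Save full dose responses and imaging for hits.

If it's still too expensive, prioritize six compounds. Cutting replicates is more likely to cost you the effect, and omitting FGF2 altogether deforms fiber packing.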